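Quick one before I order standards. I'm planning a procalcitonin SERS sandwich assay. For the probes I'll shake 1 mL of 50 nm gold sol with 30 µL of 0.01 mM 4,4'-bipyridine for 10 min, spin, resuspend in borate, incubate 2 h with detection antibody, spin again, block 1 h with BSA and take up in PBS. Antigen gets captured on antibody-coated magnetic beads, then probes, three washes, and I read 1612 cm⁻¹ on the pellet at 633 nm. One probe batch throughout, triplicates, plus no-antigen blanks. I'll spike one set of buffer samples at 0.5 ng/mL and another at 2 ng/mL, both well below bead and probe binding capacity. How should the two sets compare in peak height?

Peak height follows the number of probes retained on the beads, multiplied by the signal per probe. With beads and probes in excess, four times as much procalcitonin should form roughly four times as many sandwiches.

One concern is that antibody or BSA could displace the bipyridine, which binds gold through nitrogen less tightly than a thiol would. The dose is about 0.3 nmol, roughly a submonolayer for a typical sol, so there should be room for protein alongside it. Some reporter may still be lost during coating and washing, but both sets use the same finished batch, so that loss scales both signals equally. It would change the comparison only if it left the probes too dim to detect, or if they faded substantially between readings. Neither is likely with this strong reporter and samples processed together, and a spectrum of the finished probes would confirm their brightness.

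A second concern is that gold particles packed into a pellet can couple, making the signal per probe depend on loading. Well below bead capacity, the probes should be fairly sparse, and any small clusters formed during preparation are common to both sets. This could bend the response modestly, but is very unlikely to erase a fourfold difference. Nonspecifically retained probes will also add a background, which the blanks measure.

The 2 ng/mL samples should therefore give a clearly taller 1612 cm⁻¹ peak than the 0.5 ng/mL samples, approaching fourfold after blank subtraction. The raw ratio will be smaller. For illustration, a blank of 100 counts and a low spike of 300 would predict about 900 for the high spike. The plan is sound, and standards bracketing both concentrations will establish the actual slope.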